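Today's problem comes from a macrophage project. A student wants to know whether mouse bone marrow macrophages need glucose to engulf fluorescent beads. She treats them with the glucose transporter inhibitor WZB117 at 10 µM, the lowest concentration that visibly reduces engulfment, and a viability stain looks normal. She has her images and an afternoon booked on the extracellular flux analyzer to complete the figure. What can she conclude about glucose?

A metabolism specialist would notice that her dose was chosen without measuring respiration. In activated primary human CD4+ T cells, WZB117 depresses oxygen consumption from 1 µM, although stopping glycolysis takes roughly 100 µM. Her macrophages could therefore be alive but respiring poorly. Laboratories report mixed results, so she must check her own cells.

She should titrate against both pathways at once. After a baseline in glucose-free medium with glutamine, she injects vehicle or 1 to 100 µM drug into separate wells and records for 25 minutes. Watch this interval closely, because with no glucose supplied, blocked import cannot explain falling oxygen consumption. She then adds glucose to 1 g/L to measure the rise in acidification, and 2-deoxyglucose to 4.5 g/L to confirm that it is glycolytic.

A usable dose strongly suppresses that rise while respiration and viability remain within vehicle variation. There may well be none. In that case, she should regard the drug as inhibiting both pathways and measure engulfment after withdrawing and restoring glucose.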